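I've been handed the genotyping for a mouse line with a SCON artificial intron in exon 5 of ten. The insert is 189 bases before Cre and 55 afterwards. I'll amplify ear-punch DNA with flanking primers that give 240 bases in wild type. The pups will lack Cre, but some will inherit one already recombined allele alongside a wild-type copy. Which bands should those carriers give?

Mosaic recombination is the usual concern, but an allele inherited already recombined is present throughout the animal.

The remnant does keep a splice donor, which could pair with exon 6 and cut the remainder of exon 5 from the message. Evidence for this differs among alleles, and for an expression study I'd check the exon 5–6 junction. To mislead me, though, it would have to change the molecule I amplify. Splicing changes RNA, and my template is genomic DNA. Even if every transcript skipped, both primer sites would stay where they are.

Carriers should therefore give bands of 240 and 295 bases, with no unrecombined band at 429. I'll run the ordinary PCR on a 2% gel.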